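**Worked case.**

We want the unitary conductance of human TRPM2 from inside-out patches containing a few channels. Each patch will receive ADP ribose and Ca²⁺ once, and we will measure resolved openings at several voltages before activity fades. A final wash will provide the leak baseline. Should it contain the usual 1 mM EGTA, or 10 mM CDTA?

A solution meant to remove a ligand always leaves some, and a very tight site may remain occupied. The roughly 1 nM Ca²⁺ in EGTA probably holds human TRPM2 inactivated in this way, which makes the loss of current seem irreversible. To mislead us, however, that effect must touch something we measure, such as the number of channels available for a second stimulus.

Here every opening is recorded before the wash, and the baseline requires only silent channels. Whether they are resting or trapped cannot change the conductance. Use the ordinary EGTA wash, plot the height of single openings against voltage, and take the slope.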